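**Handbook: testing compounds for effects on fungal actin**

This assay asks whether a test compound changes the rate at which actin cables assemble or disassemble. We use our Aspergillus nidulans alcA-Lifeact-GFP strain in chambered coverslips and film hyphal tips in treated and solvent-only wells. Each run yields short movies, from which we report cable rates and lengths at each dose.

1. **Prepare minimal medium with 2% threonine and 0.01% glucose.** This inducer and repressor pairing expresses less Lifeact than the customary glycerol. On glycerol, the marker itself slows elongation roughly sixfold, so compounds would be tested on already stabilized cables.
2. **Try several glucose levels near 0.01% and adopt the dimmest trackable one.** Omitting glucose deforms tips, while 0.1% leaves almost no signal.
3. **Grow overnight at 28°C with matched inoculum, volume and timing.** Glucose use may otherwise shift expression between wells. Dose and image in the same medium.
4. **Capture frames 100–200 ms apart for 30–60 s.** Cables change within seconds. Calculate length change per second for in-focus cables, separately for assembly and disassembly, and note peak length.
5. **Inspect solvent controls first.** Expect about 0.4–0.6 µm/s and 2–5 µm. Long, sluggish cables call for slightly more glucose.
6. **Confirm with a separate alcA-GFP-tropomyosin strain on 2% glycerol, which suits that marker.** Support for the mixture is thin, and mild stabilization may persist.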